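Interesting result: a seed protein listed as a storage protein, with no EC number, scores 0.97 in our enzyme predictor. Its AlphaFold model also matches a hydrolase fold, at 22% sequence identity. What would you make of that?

My best bet is a storage protein descended from a hydrolase, which has kept the fold and lost the activity. There are precedents in seeds: narbonin and concanavalin B both resemble chitinases but have no known chitinase activity. Your predictor may be responding to that same ancestry, so the score and the structural match aren't independent evidence, and 0.97 needn't mean a 97% chance of catalysis.

It could also be a real enzyme with incomplete annotation, as storage and catalysis can coexist (potato patatin is a lipid acyl hydrolase). Less likely, the match reflects only a common scaffold. I'd separate these as follows:

1. Check where the annotation came from and run InterProScan. A storage label based on abundance or similarity says little about activity.
2. Search with Foldseek against experimental structures. Look for a match covering the whole catalytic domain, with a TM-score above about 0.5 and confident prediction around the pocket. A short or poorly modelled match deserves little weight.
3. Superpose the model on the closest active enzymes and inspect their catalytic residues, using M-CSA or UniProt to locate them. This is the most informative quick check, because sequence alignment alone is unreliable at 22% identity. A missing nucleophile, lost metal ligands or a blocked cleft points to an inactive relative.
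4. Look at those positions in orthologues. Conservation across species supports retained activity, while free substitution argues against it.

If the site is intact, express the protein and try a few substrates typical of the family at about pH 4 to 8, alongside a known enzyme and a catalytic residue mutant. Recombinant material is safer because traces of seed hydrolases can make a purified storage protein look active. A negative result is less conclusive, since the protein may need processing or another substrate.

If the site is degraded, record it as a probable pseudoenzyme and keep it as a difficult test case. Scoring a few known pseudoenzymes will then show whether your predictor has a general blind spot.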